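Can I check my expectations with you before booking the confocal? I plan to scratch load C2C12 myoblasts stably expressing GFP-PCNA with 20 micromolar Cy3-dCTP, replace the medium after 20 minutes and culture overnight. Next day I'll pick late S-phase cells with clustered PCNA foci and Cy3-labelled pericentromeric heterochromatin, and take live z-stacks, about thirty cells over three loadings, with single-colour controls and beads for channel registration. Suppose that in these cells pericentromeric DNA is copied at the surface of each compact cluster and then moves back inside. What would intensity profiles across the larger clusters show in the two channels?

I picture a cell at the scratch: its membrane tears briefly, admits Cy3-dCTP and reseals. If it is in late S-phase, it incorporates that limited supply into pericentromeric DNA over roughly the next hour. Overnight it recovers, divides and passes through G1, and its daughters inherit labelled strands. With a cycle of roughly 16–20 hours, some will be in late S-phase again at imaging, and selecting by PCNA pattern finds them. Cy3 therefore marks DNA made a cycle earlier, long since repacked, while GFP-PCNA marks current synthesis.

I wonder whether the tag could keep PCNA out of compact chromatin and create a false rim. That would require many internal forks to run with only untagged PCNA. GFP adds just a few nanometres, and stably expressed GFP-PCNA normally follows replication sites faithfully, so I think this unlikely.

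I also consider blur. At roughly 0.25 µm lateral resolution, a cluster 1.5–2 µm across should have a distinguishable rim and core, although poorer axial resolution will add some GFP to the centre.

Through the middle optical section of a large cluster, I would expect a broad, possibly patchy Cy3 peak over the interior, flanked by GFP-PCNA peaks at the edges, with a central GFP dip and some overlap on the shoulders. The rim will probably be beaded, so some lines will show only one GFP peak. That pattern fits surface replication, although seeing the inward movement itself would take a short pulse and chase.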